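When does a quality filter remove the signal? In modelling a nucleus, rare contacts between chromosomes are often cut as noise. Collectively, however, they position the chromosomes, so the cleaned data yield a distorted arrangement.

In mapping drug pockets, a site tagged by a reactive analogue often counts only if excess drug prevents the tagging. Real pockets can fail, possibly because both molecules fit together. Each rule demands something that a class of true cases cannot supply.

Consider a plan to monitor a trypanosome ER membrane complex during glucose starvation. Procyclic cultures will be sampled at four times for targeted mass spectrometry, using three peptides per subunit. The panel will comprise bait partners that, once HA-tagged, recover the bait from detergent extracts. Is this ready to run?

Admission to the panel hangs on one test, and whatever fails is never measured again. The reverse pull-down corresponds to the contact cutoff or competition requirement. Real subunits can precipitate in one direction alone, so the time course might follow only part of the complex. Evidence across laboratories is mixed, which calls for a local check.

Before fixing the panel, compare candidates with the bait on native gels. An untagged lane is essential, because anti-HA background can resemble a large complex. Include proteins that consistently co-migrate and specifically co-precipitate in either direction. Where no native band appears, try progressively less detergent before changing tags or dropping the protein, since solubilization can detach one member and spare the rest.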